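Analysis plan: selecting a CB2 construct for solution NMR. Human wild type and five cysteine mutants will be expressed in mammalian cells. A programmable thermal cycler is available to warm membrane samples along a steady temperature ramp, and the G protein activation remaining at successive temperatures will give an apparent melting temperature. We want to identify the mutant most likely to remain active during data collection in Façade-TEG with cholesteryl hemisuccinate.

The primary outcome will be activity retained by purified receptor in the NMR detergent. Membrane melting temperatures will exclude no candidate, because two CB2 tail mutants exchange places between these formats. Serine at the palmitoylated cysteine barely affects stability in membranes but strongly lowers it in this detergent. Serine at a nearby cysteine costs about 8 °C in membranes and little after purification.

All five mutants and wild type will therefore be purified, with some membranes reserved from each cell batch. Both formats will receive the same ligand, ramp and assay. Aliquots will be moved onto ice at successive temperatures, and their activity will be divided by that of the corresponding unheated sample.

For each format, we will fit the midpoint of activity loss and subtract the wild-type midpoint. We will then ask whether each mutant's standing against wild type changes between formats by more than replicate scatter. Agreement for one mutant will not be extended to the others. The mutant that holds its activity best in detergent will advance to NMR.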